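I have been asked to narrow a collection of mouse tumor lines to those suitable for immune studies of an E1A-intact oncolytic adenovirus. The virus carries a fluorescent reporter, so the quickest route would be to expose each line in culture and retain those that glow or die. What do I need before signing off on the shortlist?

I need a small trial in immunocompetent mice before rejecting a dark candidate. At about 80 mm³, tumors get vehicle or 7.5 × 10^8 PFU in 50 μL, injected directly on five consecutive days.

My reason is B16 with ZD55: its cultures essentially neither glow nor die, yet they make viral E1A, and injected subcutaneous tumors respond strongly. Other pairings may differ, and this way of selecting has had no head-to-head test, but it measures the response I care about. Lines whose tumors respond go on my shortlist, fluorescent or not.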